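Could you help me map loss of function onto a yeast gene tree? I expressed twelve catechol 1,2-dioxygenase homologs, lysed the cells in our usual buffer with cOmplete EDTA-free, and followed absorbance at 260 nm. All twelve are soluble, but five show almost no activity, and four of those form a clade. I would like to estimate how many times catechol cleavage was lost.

Recheck those five before reconstructing anything. Your protease inhibitor cocktail can nearly silence a working yeast catechol dioxygenase, so your inactive clade might simply share a sensitivity to it. The effect is documented for a single enzyme, and your seven active homologs cannot tell you how the others respond.

First, recode the five as unknown and grow them again. Break half of each pellet with cocktail and half without, cold, near pH 7.5 and with no EDTA. Use the lysates straight away, as a day in the refrigerator can cost about half the activity and freezing can cost all of it.

Next, read them at 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, subtracting empty-vector slopes. Return cocktail to a portion of each untreated lysate, at your earlier dose and for the same duration. Code a homolog as functional if it works without cocktail, and note interference if adding it back suppresses the rate.

Finally, check iron loading, tag placement and alternative substrates for any still inactive. Then map losses, leaving unresolved tips as missing data.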